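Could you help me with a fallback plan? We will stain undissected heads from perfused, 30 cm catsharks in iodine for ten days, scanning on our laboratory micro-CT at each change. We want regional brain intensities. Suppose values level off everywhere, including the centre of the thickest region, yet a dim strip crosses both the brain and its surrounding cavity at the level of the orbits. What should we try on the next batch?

Most people would blame too short a soak, but values that have levelled off even in the thickest tissue argue against that.

A strip that ignores anatomical boundaries makes me ask what lies at its two ends. When X-rays of mixed energy cross something very dense, the survivors are harder to stop. The scanner interprets their easier passage as less material, so it paints a shadow along the line joining two dense objects.

At the ends of your strip would be the lenses, which accumulate a great deal of iodine. You could end up reporting a weakly staining brain region that is really their shadow. The evidence is from pilots and the bias has no measured size, so I can't offer a correction factor, and air and water standards won't repair it.

For the next batch, take both lenses out before the heads meet the stain. Keeping the tissue wet, make a short cut at the junction of cornea and sclera, snip the suspensory ligament and accommodatory muscle, and withdraw the lens gently. Leave each eye cup where it is, to avoid pulling on the optic nerve, and don't open the braincase. Begin with 300 mL of 1% iodine and 2% potassium iodide, stirred at room temperature and replaced every two days for ten days. Then examine the same slices, where the strip should be gone if the lenses caused it.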